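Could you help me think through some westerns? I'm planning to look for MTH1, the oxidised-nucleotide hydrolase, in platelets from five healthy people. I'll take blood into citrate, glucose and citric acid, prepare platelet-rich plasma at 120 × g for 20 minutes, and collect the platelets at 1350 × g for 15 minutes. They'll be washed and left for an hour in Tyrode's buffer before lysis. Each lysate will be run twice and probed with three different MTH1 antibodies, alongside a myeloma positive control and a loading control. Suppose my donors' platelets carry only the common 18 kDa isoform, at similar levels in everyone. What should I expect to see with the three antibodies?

You should see one band at about 18 kDa with each antibody in all five donors, lining up with the main band in the myeloma control. After normalising to the loading control, donors should look similar and duplicates should agree. The antibodies may differ in intensity because their affinities differ, so compare donors within each antibody.

Could leukocytes be supplying that band? Carefully collected platelet-rich plasma typically carries roughly one leukocyte per thousand to ten thousand platelets. Allowing each a few tens of times a platelet's protein, they would contribute from well under one percent to a few percent of the lysate. To dominate the signal, they would need to be far richer in MTH1 than platelets are. With platelets carrying the protein as you suppose, and the buffy coat left undisturbed, that small addition should not change the pattern.

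So expect three antibodies agreeing on a single, similarly strong platelet band across donors, without the longer isoforms at roughly 20 to 26 kDa. That agreement would support identifying it as MTH1.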